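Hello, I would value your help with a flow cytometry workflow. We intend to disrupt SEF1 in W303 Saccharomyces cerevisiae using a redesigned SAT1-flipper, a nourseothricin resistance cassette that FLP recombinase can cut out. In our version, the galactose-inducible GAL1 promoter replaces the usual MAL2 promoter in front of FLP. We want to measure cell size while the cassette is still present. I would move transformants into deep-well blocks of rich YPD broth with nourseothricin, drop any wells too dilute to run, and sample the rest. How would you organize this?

Keep a master plate, and don't let the wells decide which clones survive. With the MAL2 version at SEF1, W303 grows poorly in nourseothricin broth even though it grows on nourseothricin agar. I can't tell you that switching to GAL1 either preserves or cures this. If it carries over, your blocks would yield too few cells and you would drop correct clones. Here is the order I would follow.

1. Select on YPD agar with 10 or 75 µg/mL nourseothricin, at a concentration your untransformed W303 cannot grow on. Maintain the candidates on that agar and confirm the insertion by PCR.

2. Before booking the cytometer, set up a small block with a confirmed clone and the parent at the same starting density. Give each YPD containing 0, 10 and 75 µg/mL drug, and streak both on the corresponding plates. Measure optical density the following day and inspect the streaks after two to three days.

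3. If a dose suppresses the parent while the clone grows well in the block, run your experiment in that broth.

4. If the clone only does well under selection on agar, keep it there. The first thing to try for extra material is scraping selective patches and resuspending them.

5. If your size measurements need cells growing in liquid, dilute the clone's drug-free culture and plate identical volumes with and without nourseothricin. Comparable colony numbers mean you can use short drug-free cultures. Far fewer colonies on drug mean you should stay with plates. You can look for excision by running PCR on single colonies from the drug-free plate, using primers on either side of the cassette.

Make the master plate and run that one small block first, then take all the PCR-confirmed clones forward by the route it supports.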